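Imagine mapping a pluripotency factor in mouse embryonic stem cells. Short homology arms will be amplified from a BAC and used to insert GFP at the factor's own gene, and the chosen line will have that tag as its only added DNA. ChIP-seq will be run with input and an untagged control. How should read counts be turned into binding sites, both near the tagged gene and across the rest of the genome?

Reads in a window reflect how much of that DNA is present and how efficiently it is recovered. Let b be the normalized input coverage at normal copy number, c the relative copy number and e the enrichment on pull-down. Then input is c × b, ChIP is c × b × e, and their difference is c × b × (e − 1).

A large genomic transgene raises c across its source interval, magnifying slight enrichment, and its chromatin might also raise e. The first is the likely reason that calls pile up in the cloned interval when flies express Atf3::GFP from a BAC. Such lines need that interval's peaks counted and any pile-up set aside.

Here the BAC serves only as a PCR template. The cells gain a tag at the native gene, so c remains 1 around it, and there is no BAC chromatin to alter e. Enrichment therefore means the same near this gene as anywhere else. Call peaks normally against input and the untagged control, and assign targets from all reproducible peaks, including the gene's neighbors.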